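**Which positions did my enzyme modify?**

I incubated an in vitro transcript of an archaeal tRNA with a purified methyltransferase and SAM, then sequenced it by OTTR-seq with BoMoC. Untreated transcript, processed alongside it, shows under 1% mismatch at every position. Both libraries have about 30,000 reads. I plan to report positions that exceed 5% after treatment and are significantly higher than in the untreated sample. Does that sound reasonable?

**Best answer:** A blanket 5% cutoff is the usual choice, and its weakness is that unmodified G and C can exceed it and still test significant. That is why maps of cellular archaeal tRNA call for 10% at those bases.

Your untreated transcript, though, puts background below 1% everywhere, including every G and C. The problem is absent, so keep 5%. Compare treated and untreated counts at each position with Fisher's exact test, apply Benjamini–Hochberg correction, and report sites above your cutoff with adjusted p < 0.05.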